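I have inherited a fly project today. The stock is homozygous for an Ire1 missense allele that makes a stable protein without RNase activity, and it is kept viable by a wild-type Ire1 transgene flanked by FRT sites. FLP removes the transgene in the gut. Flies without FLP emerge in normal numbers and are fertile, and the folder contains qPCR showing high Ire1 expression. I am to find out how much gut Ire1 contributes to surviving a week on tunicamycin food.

The usual design would compare homozygotes with and without FLP and call the latter wild type. Its flaw is that I only know they have enough Ire1 for life on ordinary food. ER stress may demand far more, all that mRNA may make little protein, and the inactive protein is still there to compete. If both groups die, I could wrongly conclude that gut Ire1 hardly matters.

So the crosses come first. I need homozygous and heterozygous siblings, all carrying the transgene, each with and without FLP. Heterozygotes without FLP will be my controls, since they keep a native wild-type allele. I will score rescued homozygotes separately as possible partial mutants.

Next I will blot guts for total Ire1 and divide the carrier level by that in flies without the transgene. Calling this R, the wild-type share in homozygotes is about (R − 1)/R. If R were 1.5, that would be a third, against a heterozygote's nominal half. This assumes the mutant protein level stays put, and I know of no protective threshold, so the number can only warn me. I also want a functional comparison, using Xbp1 splicing and target gene induction after treatment.

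Then I will pilot all four genotypes on the intended food, counting deaths frequently and staining guts for dying cells. The pilot must last the entire week, because a weak rescue could look fine early and fail later.

I will schedule dissections before the frailest genotype starts to decline. If we really need day-seven tissue and those flies cannot last, I will pilot a lower concentration.

Finally, rescued homozygotes can become controls only if they match heterozygotes in signaling, gut damage, and survival. My concern rests on limited mouse evidence with eIF2α, and this transgene may rescue perfectly well. The pilot will tell me.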